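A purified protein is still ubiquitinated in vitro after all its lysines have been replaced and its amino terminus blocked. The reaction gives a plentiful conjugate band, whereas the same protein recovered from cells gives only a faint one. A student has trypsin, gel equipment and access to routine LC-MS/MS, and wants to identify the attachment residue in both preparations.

Most people would first boil with DTT, alkylate with iodoacetamide and search for modified lysines.

**1. Which parts of that routine must change?**

Omit DTT, which cleaves thioesters, and iodoacetamide, whose double adduct matches diglycine. Allow 114.0429 Da on cysteine, serine and threonine too. The plentiful conjugate can still be boiled and digested in-gel, since enough thioester or oxyester can persist for identification.

**2. How can the student check that these linkages persist?**

Support for survival is limited, so she should make standards. She incubates an E2 and its active-site serine mutant with E1, ubiquitin and magnesium ATP at pH 7.5 and 37 °C for 30 minutes, then processes them like her unknown. Each should give an accurately measured, localised diglycine peptide that is absent without ATP.

**3. What if the standards work but the cellular sample shows nothing?**

Losses from heat and alkaline digestion could still hide a scarce site. She should use SDS at room temperature and consider Arg-C Ultra with Lys-C for three hours at pH 5 and 37 °C. Its benefit for diglycine is untested, so she should compare both digests on her standards.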